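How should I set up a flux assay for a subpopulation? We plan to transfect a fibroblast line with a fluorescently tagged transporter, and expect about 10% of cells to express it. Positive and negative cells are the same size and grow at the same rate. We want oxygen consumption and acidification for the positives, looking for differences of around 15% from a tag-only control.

Best answer: Wanting rates from a tenth of a culture doesn't always mean isolating it, because rare cells with a big enough individual output can account for most of the well. Overnight adult rat dorsal root ganglion cultures are an example. Their few neurons can dominate both readouts, probably through sheer size, which you verify by washing them out of sister wells and assaying what remains.

That requires a large inequality between cells, and you have none. Yours are the same line and size, and the difference you seek is modest. The positives will supply about a tenth of the signal, so a 15% change in them would shift the well by only about 1.5%. Sort the fluorescent cells from both transfections, plate equal numbers, let them recover and run the assay normally.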